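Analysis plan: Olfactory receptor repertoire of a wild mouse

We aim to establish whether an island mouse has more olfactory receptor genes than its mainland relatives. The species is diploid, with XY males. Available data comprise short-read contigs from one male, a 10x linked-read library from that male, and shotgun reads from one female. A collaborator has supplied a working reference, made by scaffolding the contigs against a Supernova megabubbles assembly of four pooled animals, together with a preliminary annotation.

Rationale. We will rebuild the reference before counting receptors. Its guide includes both versions of phased regions, which scaffolding can pass on as distinct loci regardless of contig quality. We anticipate false duplication of many or most complete BUSCOs, and direct counts could suggest an expansion that does not exist. Evidence for the size of this effect is narrow, and pooling's own contribution is uncertain, so we will also audit the working reference.

Reconstruction. The male's linked reads will be assembled alone and exported as pseudohap2. Only one pseudo-haplotype will go forward. We will accept it as nonredundant after examining BUSCO duplication, autosomal regions at half depth, and length relative to his k-mer estimate. Signs of residual haplotigs will trigger Purge Haplotigs and reassessment, with care to preserve X and Y sequence, which naturally has half depth. The accepted sequence will guide new scaffolding.

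Audit.

1. BUSCO will be run on all inputs, intermediates and final scaffolds, noting where duplicates arise and whether they are mostly pairs.
2. Annotations will be scored separately, using one isoform per locus, because genome scores can conceal redundancy.
3. Lengths, omitting scaffolds shorter than 250 bp, will be compared with the single-male k-mer estimate. Neither pooled reads nor flow cytometry will serve as the benchmark.
4. BUSCOs will be classed by their status in the working reference. Mean gene depths will come from raw reads mapped to the accepted pseudo-haplotype, both including and excluding mapping quality zero.
5. We will calculate R = median depth of the duplicated class / median depth of the single-copy class, and apply a one-sided Kolmogorov-Smirnov test to the distributions. R near one implies artifacts, whereas R near two supports collapsed true duplicates.
6. As a sensitivity control, X-to-autosome depth should be about 0.5 in the male and 1 in the female.

Reporting. Receptor counts will come from the rebuilt reference and include all depth-supported copies.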